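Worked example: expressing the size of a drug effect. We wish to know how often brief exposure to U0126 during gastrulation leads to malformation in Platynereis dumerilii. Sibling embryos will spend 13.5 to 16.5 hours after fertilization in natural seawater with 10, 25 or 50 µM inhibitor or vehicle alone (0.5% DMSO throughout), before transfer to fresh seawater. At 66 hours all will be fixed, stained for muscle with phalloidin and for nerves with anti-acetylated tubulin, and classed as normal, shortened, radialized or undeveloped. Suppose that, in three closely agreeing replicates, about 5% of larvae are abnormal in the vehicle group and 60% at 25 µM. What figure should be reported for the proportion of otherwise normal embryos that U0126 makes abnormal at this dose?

Let's follow 100 embryos through the experiment. They spend three hours of gastrulation in 0.5% DMSO, move to fresh seawater, and develop for about two more days. With vehicle alone, about 95 become normal larvae. With 25 µM U0126 added, only 40 do.

Could the DMSO itself be disturbing them? It enters cells quickly, at a sensitive stage, but the vehicle siblings experience the same solvent and transfers. Solvent, handling and spontaneous defects together account for only 5%, and our calculation removes that background whatever its cause. An untreated group could tell us how much is due to DMSO, but would not alter the correction.

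We might also ask whether treated embryos are merely running late. A pause equal to the whole exposure would leave a 66-hour larva resembling one of about 63 hours, already bilateral with organized muscles and nerves. That is unlikely to move many into the shortened, radialized or undeveloped classes. Because we score all the embryos, including undeveloped ones, the worst affected also stay in the count.

So of the 95 embryos we expected to be normal, 55 become abnormal, giving (0.60 − 0.05)/(1 − 0.05) = 0.58. We should report that about 58% of otherwise normal embryos are made abnormal by 25 µM U0126 applied from 13.5 to 16.5 hours, and give the raw 60% and 5% alongside it.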